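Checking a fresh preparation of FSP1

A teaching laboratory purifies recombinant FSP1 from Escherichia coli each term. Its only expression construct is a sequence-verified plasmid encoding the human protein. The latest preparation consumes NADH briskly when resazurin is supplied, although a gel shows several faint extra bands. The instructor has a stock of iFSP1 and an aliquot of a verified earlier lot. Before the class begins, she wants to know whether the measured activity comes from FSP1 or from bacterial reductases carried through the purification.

Most people would add one high dose of iFSP1 and look for the activity to disappear, and here that is the right test.

A high dose misleads when purified mouse FSP1 is required to resist it. Although iFSP1 is human-specific in cells, its IC50 in this assay is roughly 13 μM for mouse protein and 0.33 μM for human protein. Both are substantially inhibited at 30 μM, so telling them apart calls for about 2 μM and limits drawn from reference curves in the same assay. This laboratory has only the human construct and no species to distinguish. Nearly complete inhibition is just what it needs to expose any remaining activity.

1. Dilute the new preparation and the verified lot so that both give linear initial rates at the usual fixed concentrations of NADH and resazurin.
2. Prepare replicate wells of each with 30 μM iFSP1 and with solvent alone, keeping the solvent concentration equal. Check that the compound stays dissolved.
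3. Include enzyme-free blanks with and without inhibitor.
4. Start all reactions in the same way, record the initial rates, and subtract the matching blanks.
5. Divide each inhibited rate by its solvent rate to obtain the fraction remaining.
6. Compare the new preparation with the verified lot. Human FSP1 should retain only a few percent of its activity at most. A ceiling of 10% is a reasonable starting limit, though it is unvalidated and should be checked against repeated runs of the verified lot.

If both samples fall to near background, attribute the activity to FSP1 and use the preparation. If only the new one retains appreciable activity, suspect a contaminating reductase and purify it further. If both remain active, check the inhibitor stock and the assay before judging the protein.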